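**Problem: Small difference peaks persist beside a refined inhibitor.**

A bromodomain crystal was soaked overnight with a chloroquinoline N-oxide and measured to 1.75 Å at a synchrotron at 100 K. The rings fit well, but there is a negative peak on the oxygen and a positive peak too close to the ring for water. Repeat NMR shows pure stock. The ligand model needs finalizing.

**Possible cause:** The oxygen may have migrated to carbon, giving a 2-quinolone. Stock NMR cannot exclude a change in the crystal. Radiation is suspected but unproven.

**Remedy:** Do not simply lower the oxygen's occupancy, which leaves the positive peak unexplained. Locate it in a simulated-annealing omit map with ligand and site waters removed, using chlorine to fix the ring's orientation. Density 1.2–1.4 Å from the neighboring carbon supports migration. Refine each isomer identically with its own restraints, compare local residuals, and deposit the one supported, recording what was soaked.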